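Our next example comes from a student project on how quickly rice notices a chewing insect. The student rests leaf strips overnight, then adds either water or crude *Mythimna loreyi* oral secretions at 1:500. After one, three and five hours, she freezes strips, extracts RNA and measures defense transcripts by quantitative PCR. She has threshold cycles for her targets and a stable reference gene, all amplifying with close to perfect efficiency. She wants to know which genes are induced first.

You may remember that these secretions cause trouble when peroxide is measured with luminol. They dim the light enough to mask a leaf's burst, which is why we dialyze them for that assay. But look at what she measured. Her signal comes from extracted RNA, with no luminol reaction anywhere, and crude secretions work for gene expression.

She should therefore proceed normally. Subtract the reference Ct from each target Ct, then subtract the corresponding difference for the time-matched water control. That gives ΔΔCt. Plot 2^(−ΔΔCt) against time, and see which transcripts rise earliest.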